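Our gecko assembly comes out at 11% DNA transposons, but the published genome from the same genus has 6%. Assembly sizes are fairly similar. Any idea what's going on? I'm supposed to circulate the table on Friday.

Most likely the two genomes were annotated differently, which can easily produce a twofold gap. Compare the total repeat and Unclassified rows first, then consider these causes in order:

- The libraries or classifiers differ. If totals are similar but they have more Unclassified, you probably named repeats they left unknown. If their total is lower and they used only Repbase or Dfam, they probably missed gecko families.
- Your figure is inflated. EDTA can overcall TIR elements and Helitrons, and summing overlapping hits counts bases twice. Merge overlaps and check your ten largest DNA families for mislabelled LINEs or satellites.
- The assemblies differ. Short reads lose young repeats, and gaps can hide that in the total size, so compare non-gap lengths.
- The expansion is real. You would expect a few families with many low-divergence copies in your species.

The deciding test is to run their assembly through RepeatMasker with your library and settings, ideally adding their library and rerunning both. A random 100 to 200 Mb from each should give an answer overnight. If the figures converge, it was the method.

For Friday, show their published and reanalysed values side by side. If the run isn't finished, circulate your 11% with a footnote that the 6% comes from a separate annotation and isn't directly comparable.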